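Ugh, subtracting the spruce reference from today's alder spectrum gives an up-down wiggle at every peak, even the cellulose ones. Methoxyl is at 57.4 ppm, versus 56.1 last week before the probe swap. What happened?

The chemical shift reference is almost certainly off after the probe swap. Methoxyl should stay near 56 ppm, and subtracting two offset spectra produces exactly that up-down shape at every peak.

To confirm it, check cellulose C1, normally near 105 ppm. If it is also 1.3 ppm high, move today's whole axis down by 1.3 ppm and subtract again, nudging the offset until the cellulose wiggles are smallest. You don't need to reacquire the spectrum.

For a proper calibration, run adamantane on the current probe and set its higher-shift peak to 38.48 ppm, or use the alpha-glycine carbonyl at 176.03 ppm. Use whichever standard and value were used for the spruce, since conventions differ by a few tenths of a ppm. Correct anything else collected since the swap, too.

If residuals remain after alignment, lopsided ones usually mean the phasing differs, so rephase both spectra. Symmetrical ones with a lobe on each side mean different linewidths. Slightly broadening the sharper spectrum handles a small mismatch, but for a large one, check the magic angle with KBr and the decoupling, then run spruce and alder back to back on this probe.

If you're after syringyl/guaiacyl (S/G) ratios, subtraction can roughly halve them, probably because spruce's 153 ppm shoulder removes real S signal. Try fitting S at 153 ppm and G at 148.5 and 146.5, varying only amplitudes between samples. The bias may not hold everywhere, so check both approaches against HSQC.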